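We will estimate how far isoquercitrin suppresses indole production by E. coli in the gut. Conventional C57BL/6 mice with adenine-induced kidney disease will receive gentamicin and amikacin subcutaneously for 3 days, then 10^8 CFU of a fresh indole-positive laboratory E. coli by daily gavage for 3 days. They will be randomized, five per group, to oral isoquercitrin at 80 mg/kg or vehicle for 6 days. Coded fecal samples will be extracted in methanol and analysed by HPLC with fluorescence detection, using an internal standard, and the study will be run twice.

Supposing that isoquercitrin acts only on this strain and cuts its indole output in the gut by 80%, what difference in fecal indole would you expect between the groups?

Coding, an internal standard and a repeat run can all look fine without showing which bacteria made the indole. That depends on the antibiotic step. Gentamicin and amikacin given subcutaneously are cleared by the kidneys and barely enter the gut lumen. Kidney disease prolongs systemic exposure but is unlikely to change that much. Anaerobes, including indole-producing Bacteroides, are also intrinsically resistant to aminoglycosides.

The resident community will therefore remain largely intact, making indole and resisting colonization. A laboratory E. coli will probably dwindle within days of the last gavage, against roughly 10^11 resident bacteria per gram. The overall reduction is 80% multiplied by your strain's share of production. Even a generous 10% share gives only 8%, while halving fecal indole would require a share above 60%.

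I would expect little or no detectable difference, probably a few percent at most, which would falsely suggest that isoquercitrin is inactive. Use germ-free mice, or an oral depletion regimen covering anaerobes followed by a washout. Confirm that fecal indole falls before gavage and rises afterwards, count the strain in both groups, and include uninoculated or tnaA-deletion controls to measure the background.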